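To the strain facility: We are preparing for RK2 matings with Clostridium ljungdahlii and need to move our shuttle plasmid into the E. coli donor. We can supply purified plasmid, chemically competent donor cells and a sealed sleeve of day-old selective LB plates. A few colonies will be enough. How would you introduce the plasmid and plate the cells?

Reply: Moist agar and plasmid transfer can be a poor combination. When one cell must hand DNA to another, surface water probably keeps them from staying together. Matings into C. ljungdahlii accordingly do best when a dense suspension dries completely on plates that have been drying for days.

Your present job involves no mating pair, however. Competent cells take up purified DNA in the tube, before they reach the agar, so there is no contact on the plate for water to disturb.

We will do an ordinary heat-shock transformation, allow an hour of recovery in SOC at 37 °C, and spread about 100 µL on your plates as supplied. Colonies should be ready to pick the following morning.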